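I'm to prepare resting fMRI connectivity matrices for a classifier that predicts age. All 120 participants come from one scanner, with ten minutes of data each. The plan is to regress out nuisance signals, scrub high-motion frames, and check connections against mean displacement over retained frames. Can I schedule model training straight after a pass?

Site effects are the usual fear, but a single scanner disposes of those. What bothers me is judging each recording by the portion that survives editing. If the removed portion is atypical, the remainder misdescribes the original and conceals the size of the cut. Flat-mounted retinas have this trouble: dissection takes off the sparsely populated rim, so a more damaged specimen looks richer in cells.

My rim is the worst movement. A restless participant could lose a large stretch of the scan and come out with an unremarkable average. I'd approve the matrices too readily, and if loss varies with age, the classifier might learn that.

So a pass on mean displacement won't show that connectivity is independent of data loss. I'll also correlate connections with frames scrubbed and proportion retained, which are equivalent at equal scan lengths. I want over 95% overlap with a null made by shuffling each measure across participants. I'll reserve time to revise denoising or exclusions if anything fails, and start training only after rechecking.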